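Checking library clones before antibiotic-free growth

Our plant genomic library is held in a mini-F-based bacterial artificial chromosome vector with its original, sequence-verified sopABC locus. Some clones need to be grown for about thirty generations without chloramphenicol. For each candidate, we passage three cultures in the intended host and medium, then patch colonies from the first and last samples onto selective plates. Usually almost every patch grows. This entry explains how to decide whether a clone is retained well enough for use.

1. Confirm what is being judged. High retention can conceal a weakened partition protein encoded beside its centromere, and such alleles need an additional test with the operon on a separate plasmid. Our clones have wild-type partition genes, so measuring the intact clone answers our question.

2. Calculate the resistant fraction at the start, F₀, and at the end, Fₙ. The starting value matters because even selected cultures can contain plasmid-free cells.

3. Obtain n by summing the base-two logarithm of the increase in cell number over all passages. Loss occurs at division, so hours are a poor substitute.

4. Calculate L = 1 − (Fₙ/F₀)^(1/n) for each culture. This loss per generation makes runs of different lengths comparable. If every patch grows, record loss as below detection, since a finite sample can miss rare events.

5. Accept the clone if all three cultures meet the retention your application needs and a restriction digest shows an intact insert. Resistance alone shows only that the marker remains. No further constructs are needed.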